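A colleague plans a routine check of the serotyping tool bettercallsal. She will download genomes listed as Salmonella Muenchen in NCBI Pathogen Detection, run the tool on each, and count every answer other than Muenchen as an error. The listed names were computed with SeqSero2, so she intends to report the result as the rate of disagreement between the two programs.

That figure would blame bettercallsal for many calls that SeqSero2 itself supports. Run locally on assemblies, SeqSero2 gives another name, usually Valdosta, to about one in twenty stored Muenchen genomes. Scoring against fresh calls removes roughly three-quarters of the conflicts, although closer agreement does not prove better accuracy against antisera.

She should first run SeqSero2 on both reads and assemblies, keeping labels that both confirm. Where the runs differ, she should inspect the antigen genes. Samples with multiple bettercallsal calls and SISTR quality warnings are probably mixed and should be set aside. For the remaining genomes with a consistent new name, she should build trees from the flagellin gene fliC, core genome MLST profiles and the pangenome, including Muenchen and Valdosta references, before changing any label.

Why would one program give two answers? The cause has not been identified. NCBI may use another version, other settings or another input type.

The plan should go ahead with her own SeqSero2 calls as the comparator.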